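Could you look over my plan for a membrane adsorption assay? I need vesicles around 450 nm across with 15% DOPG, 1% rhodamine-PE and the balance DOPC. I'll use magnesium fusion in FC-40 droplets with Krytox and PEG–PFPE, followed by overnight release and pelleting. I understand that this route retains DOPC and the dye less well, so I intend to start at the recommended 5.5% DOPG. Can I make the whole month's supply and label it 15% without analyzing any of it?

No. Your recipe is the right first attempt, but it is a calculated estimate. With an 84:15:1 input, DOPC and the dye are retained about a third as well as DOPG. Getting from there to 5.5% assumes that those retentions stay the same when the mix changes, and that is what your first batch has to test.

1. Make a small pilot at about 93.4:5.5:1.1 DOPC/DOPG/rhodamine-PE. Save some of the starting vesicles before emulsifying.

2. Keep the oil, surfactants, magnesium, release time and spins fixed. The shift belongs to the entire workflow, so the pilot must go through everything that the full batch will.

3. Analyze the saved input and the finished vesicles by LC-MS/MS, with EquiSPLASH internal standards at 0.05 μg/mL per lipid. Zeta potential cannot replace this step, because residual anionic Krytox could also make the surface more negative.

4. Divide each lipid's final standardized signal by its initial one. Divide each result by the DOPG result to obtain relative retention, r. The dye's figure will be rougher, as it has no matched standard.

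5. Multiply each starting fraction by its r, and rescale the products to total 100%. Compare this finished composition with your target.

6. Size and count the vesicles. Lowering DOPG may reduce fusion and yield. Expect even a 15% input to give only about half as many vesicles as a 30% input, and you are going well below that.

7. If the composition misses, calculate another recipe from your own retentions using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where t is the target fraction and x is the starting fraction. Check that batch in the same way.

If your assay could use small vesicles, extruding 84:15:1 at 100 nm would spare you the adjustment. Otherwise, scale up when a pilot meets your needs for composition, size and number, and put the measured ratio on the label.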